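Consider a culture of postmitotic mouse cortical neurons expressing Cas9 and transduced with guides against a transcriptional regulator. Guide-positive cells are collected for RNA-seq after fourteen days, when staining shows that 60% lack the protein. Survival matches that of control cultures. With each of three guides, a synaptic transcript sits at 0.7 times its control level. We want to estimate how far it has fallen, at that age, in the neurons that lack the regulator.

Pooled RNA averages null cells, a fraction f changed r-fold, with unchanged cells. Assuming equal RNA contributions, the observed ratio is R = 1 − f + fr. In dividing pools, overgrowth can shrink f, potentially erasing a response by day 7. Evidence is mixed, so check such pools around day 4. These neurons cannot outgrow one another, and f was measured at harvest, so the ordinary calculation stands: r = (R − 1 + f)/f = (0.7 − 1 + 0.6)/0.6 = 0.5. The transcript is halved at day 14, including any adaptation.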